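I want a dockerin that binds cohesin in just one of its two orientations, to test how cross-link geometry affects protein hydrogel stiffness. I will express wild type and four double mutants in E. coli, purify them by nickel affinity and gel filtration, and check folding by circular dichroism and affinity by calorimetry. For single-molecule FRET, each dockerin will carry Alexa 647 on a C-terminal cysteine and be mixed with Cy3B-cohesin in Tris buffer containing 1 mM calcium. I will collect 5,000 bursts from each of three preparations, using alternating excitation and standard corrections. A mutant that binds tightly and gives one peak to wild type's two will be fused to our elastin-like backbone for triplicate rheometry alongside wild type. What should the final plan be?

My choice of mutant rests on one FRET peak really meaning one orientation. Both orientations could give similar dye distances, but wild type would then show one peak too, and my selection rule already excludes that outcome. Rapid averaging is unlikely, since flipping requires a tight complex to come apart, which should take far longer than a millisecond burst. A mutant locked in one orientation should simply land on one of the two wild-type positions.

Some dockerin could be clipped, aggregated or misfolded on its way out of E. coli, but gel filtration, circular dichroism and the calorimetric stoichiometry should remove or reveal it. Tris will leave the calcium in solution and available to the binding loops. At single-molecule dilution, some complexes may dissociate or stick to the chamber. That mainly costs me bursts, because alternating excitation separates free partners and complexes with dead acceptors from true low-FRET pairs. Is the molecule I am counting the one I will use? Every burst comes from a dockerin carrying a bulky, charged dye, and the gel contains none. Flipping the dockerin puts that dye in different surroundings, so it could weaken just one orientation. Two wild-type peaks would show only that both survive the dye alone. A mutation and the dye together might push one below detection, while the mutation alone leaves plenty of it. Binding would stay tight through the other orientation, and more bursts would repeat the bias. I cannot tell how large this effect is, but it could leave me comparing two mixed gels.

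I will use FRET to shortlist mutants, then arrange single-molecule pulling with site-specific tethers, first confirming that unlabeled wild type gives two distinguishable classes of trace. Measuring each candidate with and without dye will separate the label's effect from the mutation's. Only a mutant that strongly favors one orientation unlabeled will go into the backbone for triplicate rheometry, with its remaining fraction reported.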